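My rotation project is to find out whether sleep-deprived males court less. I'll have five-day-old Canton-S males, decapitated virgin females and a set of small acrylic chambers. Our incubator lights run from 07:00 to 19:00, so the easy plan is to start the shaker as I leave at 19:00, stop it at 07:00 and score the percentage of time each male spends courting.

That schedule would leave courtship roughly intact and hide the effect I'm after. Shaking from 23:00 to 11:00 would reduce it, but 16 hours impairs it severely, so I'll shake from 19:00 to 11:00 at 15 seconds per minute. I also need to separate prolonged deprivation from the sheer amount of shaking. A second group will get 30 seconds per minute from 03:00 to 11:00, giving the same total and the same finish. At 11:30 I'll test both groups beside undisturbed males for 10 minutes.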